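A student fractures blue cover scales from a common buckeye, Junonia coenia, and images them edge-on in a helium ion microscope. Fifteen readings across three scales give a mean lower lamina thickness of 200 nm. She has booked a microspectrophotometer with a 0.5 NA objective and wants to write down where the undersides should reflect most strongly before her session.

Question 1. Which step matters most to her prediction?

She must add 40–80 nm to the ideal peak and trough positions. Scale laminae tend to behave optically as if 20–25 nm thicker than they appear in section, so plain thin-film theory lands too far toward the violet.

Question 2. What wavelength should she write down?

Ideal maxima lie at λ = 2nd·cosθ/(m + ½), where θ is the angle inside the film. Taking n = 1.56, d = 200 nm and m = 1 gives 416 nm at normal incidence. Her objective shortens this by 2.5%, to 406 nm. With the addition, she should expect roughly 445–485 nm.

Question 3. Could more careful imaging replace the correction, and how can she tell whether it applies?

Imaging refinements are unlikely to help. Five degrees of tilt conceals about 1 nm, and allowing for metal coating increases the disagreement. Because the shift is unexplained and findings vary between labs, she should collect matched sections and spectra at several thicknesses, fit her own offset, and try it on fresh specimens.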